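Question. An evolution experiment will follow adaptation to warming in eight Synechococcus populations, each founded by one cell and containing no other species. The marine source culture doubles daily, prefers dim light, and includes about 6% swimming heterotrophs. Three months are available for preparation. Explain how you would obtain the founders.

Model answer. The design requires taking individuals out of a community on which they may depend. Complete isolation often stops such cells growing, whereas sharing a soft gel preserves the help but probably allows neighbours to swim into their colonies. Here, liquid dilution risks too few founders, and pour plating risks hidden heterotrophs whose own evolution could pass for cyanobacterial adaptation.

I would therefore allow chemical exchange while blocking the movement of cells. Live helpers go into 0.3% low-melting-point agarose medium at 35°C, at 100,000 per mL. Once set, it receives a 0.2 µm filter and, straight away, 10 µL spots averaging 1.25 cyanobacteria. These must dry completely, because wet spots let contaminants spread. After four to six weeks, about fifteen colonies per twelve spots would support single-cell origin, while far fewer would leave it uncertain. I would pick two dozen separate colonies and choose eight that test clean by marine broth and SYBR staining.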